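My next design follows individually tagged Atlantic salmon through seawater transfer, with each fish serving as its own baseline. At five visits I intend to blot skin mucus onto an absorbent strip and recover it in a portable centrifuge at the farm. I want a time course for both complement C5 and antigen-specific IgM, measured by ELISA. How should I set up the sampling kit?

Before packing anything, I must test each candidate strip for each protein against mucus that has touched no absorbent. A fish's own baseline can't expose a loss that happens at every visit, and a weak signal could be pushed below detection.

In this mucus, medical wipes reduce the C5 reading without detectably reducing specific IgM. Gauze reduces IgM with no clear drop in C5, and cotton reduces both. My first candidates are therefore Kimberly-Clark wipes for IgM and Norgesplaster gauze for C5, cut to 2.5 × 7 cm.

I'll divide several scraped samples, from weak to strong, into 300 µL portions. Each goes into a 0.45 µm filter tube, with a strip or without, for 10 minutes at 13,000 × g and 4°C. Matched portions share a plate with a reference curve. Recovery is the strip concentration divided by the control concentration, times 100.

Gauze may do less well on live skin, so I'll check it against wipes at mirrored sites on the same fish. Unless one material passes for both proteins, the kit gets two, with separate tubes and the same assigned sites at every visit.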